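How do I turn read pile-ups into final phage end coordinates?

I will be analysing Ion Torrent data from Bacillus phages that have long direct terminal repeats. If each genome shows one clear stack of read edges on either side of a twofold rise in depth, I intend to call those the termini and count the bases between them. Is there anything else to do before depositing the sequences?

Sanger-sequence off both ends directly from virion DNA. With these phages, an Ion Torrent peak can be dominant, reproducible and aligned with the coverage step yet sit about 75 bp inside the terminus, so the repeat comes out too short.

Point a primer outward from within the repeat, 150–250 bp from each stack. Look for the place where the trace falls to about half height and Taq adds an untemplated A, and call the base just before that A. Deposit those two positions and the repeat length they define.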